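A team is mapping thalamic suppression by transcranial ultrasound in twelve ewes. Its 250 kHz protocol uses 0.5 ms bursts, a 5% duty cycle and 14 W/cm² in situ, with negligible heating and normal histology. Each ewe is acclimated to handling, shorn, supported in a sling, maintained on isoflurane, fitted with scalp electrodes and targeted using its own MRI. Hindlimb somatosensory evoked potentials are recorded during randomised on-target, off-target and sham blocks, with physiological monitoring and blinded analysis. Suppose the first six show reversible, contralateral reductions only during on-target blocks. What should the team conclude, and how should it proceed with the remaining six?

The most obvious alternative to direct thalamic suppression is hearing. Bursts of 0.5 ms at a 5% duty cycle repeat at 100 Hz and could stimulate the cochlea through the skull, even under anaesthesia. Off-target blocks should produce broadly similar sound, however, and a general auditory or arousal response would be unlikely to reduce only the contralateral potential. The two controls together make this a poor explanation.

Isoflurane depresses cortical evoked potentials, and a shorn ewe can cool during a long session. Either could cause drift, but neither should repeatedly follow randomised on-target blocks, favour one side and then reverse. Physiological monitoring provides a further check. Electrical pickup or electrode vibration should likewise appear during off-target exposure, while blinding limits biased peak selection. Negligible heating, recovery and normal histology weigh against thermal suppression or injury.

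The remaining risk lies in claiming too much. At 250 kHz the focus is several millimetres wide and considerably longer, and the skull can distort it despite individual MRI targeting. Adjacent nuclei or thalamocortical fibres may therefore contribute. The size of the effect may also differ in awake animals. These limits affect the wording of the conclusion without undermining the comparison. Six animals give an imprecise estimate, so stopping now could exaggerate the effect, and altering the protocol would leave two small cohorts that are difficult to combine.

The team can conclude, provisionally but with reasonable confidence, that sonicating the targeted thalamic region reversibly suppresses somatosensory transmission under isoflurane. The remaining six ewes should go through the same protocol, with randomisation and blinding intact, and all twelve should be analysed as planned with the animal as the unit of replication.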